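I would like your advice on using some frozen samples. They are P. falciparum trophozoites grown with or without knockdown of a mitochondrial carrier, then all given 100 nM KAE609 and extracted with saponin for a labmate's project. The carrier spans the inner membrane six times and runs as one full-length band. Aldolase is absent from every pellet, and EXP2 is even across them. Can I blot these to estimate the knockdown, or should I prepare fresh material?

Use the pellets you have. That dose becomes a concern when someone is locating a soluble protein, because unreleased cytosol can resemble an organellar pool despite complete aldolase loss. Such work needs a 1 µM sample.

Your carrier is embedded in a membrane, so its recovery does not depend on how thoroughly the cytosol drained. Solubilize the samples in 2% SDS, load equal parasite numbers and keep exposures within the linear range. Divide carrier/EXP2 in the knockdown by carrier/EXP2 in the control to obtain the fraction remaining.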